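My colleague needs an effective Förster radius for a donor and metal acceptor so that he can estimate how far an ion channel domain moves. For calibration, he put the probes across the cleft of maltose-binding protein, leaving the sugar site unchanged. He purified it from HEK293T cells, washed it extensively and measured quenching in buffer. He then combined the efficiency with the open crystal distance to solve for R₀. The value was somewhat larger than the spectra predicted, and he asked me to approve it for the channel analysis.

I would hold the channel analysis, because his calibrant was probably closed. From these cells, MBP with an intact pocket can retain what seems to be a host ligand despite extensive washing or ion exchange. In R₀ = r[E/(1 − E)]^(1/6), pairing a closed efficiency with the longer open distance inflates R₀ by the ratio of open to closed distances. Every channel distance and displacement would inherit that factor.

Such carryover is only sparsely documented, so he should first add maltose to his sample. A full response would vindicate it. Otherwise, he should do the following.

1. Remake the calibrant with W340A, which weakens binding and restores switching.
2. Titrate it and use about 10 mM maltose for closure. With a Kd near 280 µM, [L]/(Kd + [L]) is 97%.
3. Add a pair behind the hinge, and correct quenching with a construct lacking the acceptor site.
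4. Require opposite, saturable responses of roughly the predicted size.

Only then should he fit R₀ to both states and calculate the channel's movement.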